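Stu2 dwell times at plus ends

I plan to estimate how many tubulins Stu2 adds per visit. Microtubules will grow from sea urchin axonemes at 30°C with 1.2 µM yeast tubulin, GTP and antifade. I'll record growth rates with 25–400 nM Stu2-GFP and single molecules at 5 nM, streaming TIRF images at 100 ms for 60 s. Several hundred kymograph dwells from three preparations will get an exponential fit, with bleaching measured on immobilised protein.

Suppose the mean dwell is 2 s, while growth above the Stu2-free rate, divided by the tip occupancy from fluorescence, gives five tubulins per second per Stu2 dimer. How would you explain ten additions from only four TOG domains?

A TOG domain binds the curved conformation of free tubulin tightly and the straight conformation in the lattice weakly. Once a delivered tubulin is incorporated and straightens, the TOG lets go and can capture another. Meanwhile, Stu2's basic region and its other TOG contacts keep it near the growing tip. Four domains therefore limit how many tubulins a dimer can hold at once, but each can be used repeatedly during a visit.

Your estimate does combine a dwell measured at 5 nM with a rate measured at 25–400 nM, where faster growth and crowding might alter residence. For a single load of four to suffice, however, the dwell would have to fall from 2 s to 0.8 s or less. Filling tip sites mainly limits the arrival of further molecules, and even a halved dwell would leave five additions, more than a fully loaded dimer could bring. A moderate shift would change the number while leaving the explanation intact.

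The result indicates that Stu2 is a modestly processive polymerase. Five tubulins per second for 2 s gives about ten per visit, or two to three per TOG if all four contribute equally. That requires each to reload about every 0.8 s, which at 1.2 µM tubulin needs an association rate constant of roughly 10⁶ M⁻¹ s⁻¹, an ordinary value for proteins. Stu2 stays with the end through several rounds of capture, delivery and release.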